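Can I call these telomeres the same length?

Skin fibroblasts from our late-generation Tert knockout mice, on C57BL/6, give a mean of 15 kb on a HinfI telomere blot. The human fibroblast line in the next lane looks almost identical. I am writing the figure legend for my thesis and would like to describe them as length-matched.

No, because about 10 kb of each mouse fragment, on average, is subtelomeric, compared with a few kilobases in humans. Your mouse repeats are approximately 5 kb, perhaps half the human length or less. Change the plotted numbers, since a caveat would leave the comparison wrong.

For your own estimate, blot equal amounts of digested DNA from wild-type and successive knockout generations together. Plot mean fragment length against total telomeric signal, extend the line to zero signal, and subtract that intercept. Compare the remainder with separately corrected or sequenced human lengths.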